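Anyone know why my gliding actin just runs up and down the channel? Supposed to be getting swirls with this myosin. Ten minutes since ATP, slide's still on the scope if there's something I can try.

My best bet is that the actin is too dense, or perhaps too long. Loading lines it up with the channel, and crowding seems to keep filaments from turning out of those streams. Ten minutes can also be early, especially with a slow myosin, which may need an hour or more, so don't discard the slide.

Save a short movie, then look near the edges and in sparse patches for filaments moving on their own. Follow a few for 30 seconds, or make a maximum projection to see their paths. Whether they curve tells you what to try.

If they curve consistently one way, the myosin is doing its job. Gently exchange one or two chamber volumes of your complete ATP buffer, without actin, to remove loose filaments and refresh the ATP. Go slowly, since fast flow realigns everything. If you use methylcellulose, leave it out of this wash so that some actin can escape. Seal the ends, close the shutter and check every five minutes for another half hour. Look in the thinner patches first.

If isolated filaments run straight, suspect the motor surface, and waiting is unlikely to help. Make fresh chambers with half and double the myosin, checking that the coating and attachment method match your protocol, because curvature can depend on motor density and anchoring.

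If the whole field is sparse and filaments rarely meet, you need more actin instead, which you can flow in now, rinsing afterwards. Remember that if only a fraction is labelled, a packed surface can look nearly empty.

An overloaded slide may give only a few late swirls, so while you wait, set up channels with your current actin concentration, a third and a tenth of it. Aim for just enough to move collectively, roughly 15 filaments/µm² (try 0.1 mg/ml), though your motor's optimum may differ. Bind the actin without ATP, wash out unbound filaments, then add ATP. Try each with and without five passes through a 27 gauge needle, since shorter filaments escape lanes more easily. Load slowly and keep the myosin constant so you can see which change helped.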